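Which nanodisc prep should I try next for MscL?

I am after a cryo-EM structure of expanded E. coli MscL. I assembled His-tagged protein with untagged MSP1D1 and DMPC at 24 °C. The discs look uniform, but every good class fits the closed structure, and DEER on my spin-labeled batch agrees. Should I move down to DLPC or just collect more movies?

Results like yours arise because a lipid's bulk thickness is a poor guide to what a channel feels inside a disc. MscL simply stays closed in DMPC discs, so extra movies are unlikely to help, and DLPC relies on the same doubtful argument.

Go longer and use DSPC, without warming it toward its melting point of about 55 °C. This favors flattened, expanded particles. Sparse lipid packing may create tension, but that is a hypothesis, and the effect is established only for your channel.

Solubilize the lipid with 20 mM cholate plus 0.05% DDM, and start at 80 lipids and one scaffold per protein. Give the mixture 40 minutes on the bench, followed by a night with adsorbent beads at 4 °C, and pull out loaded discs by nickel affinity.

Repeat your DEER before making grids. Across separate batches, the DSPC distribution should sit farther from the simulated closed one than your DMPC distribution does. If so, collect heavily and sort without symmetry, watching for squat side views. Expect heterogeneity, modest resolution and a partly widened pore.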